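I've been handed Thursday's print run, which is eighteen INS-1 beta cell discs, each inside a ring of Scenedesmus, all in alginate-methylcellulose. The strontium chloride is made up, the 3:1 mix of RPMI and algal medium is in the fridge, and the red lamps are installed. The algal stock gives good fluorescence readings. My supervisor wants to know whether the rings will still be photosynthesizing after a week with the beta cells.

A late fluorescence reading depends on which liquid the algae met first after crosslinking. If I pipette the RPMI mix straight onto strontium-set rings, they may die slowly, and I would wrongly blame the beta cells.

So I need a separate bottle of their own TRIS-phosphate medium (TP), with 0.75 g/L sodium nitrate replacing the ammonium chloride. After ten minutes in 70 mM SrCl₂, I'll empty each well, submerge the print in TP right away and time five minutes before changing to the mix. With eighteen wells I'll be tempted just to rinse, but that would forfeit most of the benefit. Nobody knows why the soak works, so I won't substitute buffer.

I'll print spare constructs to leave unsoaked, plus rings to keep in TP. On days one, four and seven I'll take steady fluorescence F and the saturating-pulse peak Fm′, giving Y(II) = (Fm′ − F)/Fm′. Soaked rings may lag for four to seven days, so I'll check dissolved oxygen before worrying. I'll also stain soaked and unsoaked discs for viability.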